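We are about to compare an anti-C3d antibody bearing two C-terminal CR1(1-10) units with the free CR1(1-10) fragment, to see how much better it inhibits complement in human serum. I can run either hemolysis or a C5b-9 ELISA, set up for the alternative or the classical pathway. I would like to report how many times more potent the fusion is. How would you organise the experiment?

Pick either readout, but run both pathways, because the answer depends on the pathway. For fusions built on 3d8b with a flexible linker, the alternative-pathway gain over the free fragment is roughly 6- to 12-fold per mole in human serum, well above what counting two units predicts. Classical-pathway inhibition is still potent, but that large gain is absent. Don't assume it is exactly twofold either, since attachment site matters especially there. If you use another antibody or linker, the pattern isn't established, so let your own curves decide.

1. Prepare dilution series of both proteins in moles of intact protein.
2. Run them side by side in each pathway, keeping serum conditions identical for the two within an assay.
3. Fit each half-maximal inhibitory concentration (IC50).
4. Divide the fragment's IC50 by the fusion's for each pathway, then compare the ratios.

Should they differ, the first thing to try is letting each ratio set the expectation for its own pathway. Write your report with the pathway named beside every fold gain.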